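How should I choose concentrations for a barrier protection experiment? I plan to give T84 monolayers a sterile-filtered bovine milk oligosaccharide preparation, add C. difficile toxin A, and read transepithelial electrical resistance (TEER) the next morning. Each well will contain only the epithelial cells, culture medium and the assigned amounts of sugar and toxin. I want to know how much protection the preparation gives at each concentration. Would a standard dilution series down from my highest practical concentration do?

Run the standard series, with untreated and toxin-only wells, and plot the percentage of baseline TEER retained against concentration. Dosing needs special care when these sugars are paired with live L. rhamnosus, because protection in this assay peaks at a starting 10⁵ cfu/mL and disappears above 10⁷. A single heavy inoculum can therefore hide a working combination. Your preparation is sterile and you are adding no bacteria, so there is no inoculum to overshoot. Go ahead with your dilutions and read them as an ordinary dose–response.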